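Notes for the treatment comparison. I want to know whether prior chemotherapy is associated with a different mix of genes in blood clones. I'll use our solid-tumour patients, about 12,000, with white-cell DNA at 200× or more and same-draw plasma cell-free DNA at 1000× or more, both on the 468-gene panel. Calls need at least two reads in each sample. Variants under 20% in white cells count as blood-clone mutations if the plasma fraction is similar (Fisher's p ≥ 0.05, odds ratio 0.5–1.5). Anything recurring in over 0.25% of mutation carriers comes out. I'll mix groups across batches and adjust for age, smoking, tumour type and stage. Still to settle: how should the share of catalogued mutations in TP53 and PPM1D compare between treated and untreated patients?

I'll start with what chemotherapy does to competing blood stem cells. Cells with TP53 loss or truncating PPM1D mutations survive DNA damage better, so platinum agents and topoisomerase inhibitors in particular should expand them relative to the usual age-related DNMT3A and TET2 clones. The question is whether my catalogue would distort that.

Could tumour mutations slip in? That would matter, since TP53 is so often mutated in solid tumours and treated patients may have more advanced disease. But a tumour variant at 1% in white-cell DNA would require roughly 2% of those cells to be tumour cells, far beyond usual circulating numbers. Two stray error reads could occasionally match a low plasma fraction, and Fisher's test is weak at such counts, but the error must hit that exact variant and also satisfy the odds-ratio window. I expect too few of these to create the difference. Heavy tumour shedding could instead dilute real clones in plasma and exclude them, but that acts on all genes alike within a patient.

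The recurrence filter deserves a look too. If I have roughly 3,000 to 4,000 carriers, it removes anything seen in more than about eight to ten people. That will take out real hotspots, including DNMT3A R882 and probably some PPM1D truncations and TP53 substitutions. However, the same variants go from both groups, and both genes have many different selected mutations, so plenty should survive. This shifts the absolute shares and may soften the contrast, but is unlikely to reverse it. I'd rerun with known hotspots restored to see by how much.

I expect TP53 and PPM1D to make up a larger share of catalogued mutations in treated patients, even after adjustment, with PPM1D probably showing the stronger enrichment. DNMT3A and TET2 should take a correspondingly smaller share, which need not mean that those clones have become less common.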